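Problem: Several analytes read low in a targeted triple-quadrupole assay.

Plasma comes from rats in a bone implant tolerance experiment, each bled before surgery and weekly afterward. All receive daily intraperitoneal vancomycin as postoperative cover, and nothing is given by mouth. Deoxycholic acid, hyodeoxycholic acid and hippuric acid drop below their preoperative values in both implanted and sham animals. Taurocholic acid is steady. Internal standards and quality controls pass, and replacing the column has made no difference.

Likely cause: The antibiotic may be affecting intestinal bacteria. It is easily overlooked because it is injected and leaves mainly in urine, but repeated intraperitoneal dosing can lower these metabolites as oral dosing would. A before-and-after design cannot separate that effect from surgery.

Steady taurocholic acid is no reassurance. Taurine-conjugated primary bile acids are fairly selective for gut exposure when they rise, but may stay level under injected vancomycin. Hippuric acid falls much more generally with antibiotics and also requires host glycine conjugation, so it cannot settle the cause alone.

Remedy:

1. Stop treating postoperative samples as having undisturbed flora. Estimate implant effects against shams on the same antibiotic schedule.
2. Add unoperated rats given intraperitoneal vancomycin or vehicle. Bleed them on days 7, 14 and 28, at the same hour after the same fast.
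3. Compare log concentrations, with treatment and day fixed and animal random. Persistent decreases in several secondary bile acids implicate the drug.
4. Check renal injury markers, since vancomycin can damage kidneys.
5. Test feces for vancomycin and community changes. Passage through bile is only a proposed explanation, so gut exposure needs confirming in your animals.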